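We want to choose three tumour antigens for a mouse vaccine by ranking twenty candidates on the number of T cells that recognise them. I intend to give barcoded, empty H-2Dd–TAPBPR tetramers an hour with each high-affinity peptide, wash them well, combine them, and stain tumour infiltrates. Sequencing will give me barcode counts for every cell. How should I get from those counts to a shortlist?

Your ranking depends on well-loaded reagents, so change the preparation first. An hour leaves TAPBPR on H-2Dd tetramers despite thorough washing, and half-maximal staining takes roughly 2.5 times more reagent than after overnight loading. Timing is known for just one peptide, so check all twenty. Load overnight, wash separately, and confirm by SDS-PAGE that TAPBPR has gone. Because exchange would uncouple peptides from barcodes, offer washed samples another high-affinity peptide and verify that they don't stain its T cells. Combine only those that pass, then rank by cells per specificity above irrelevant-peptide background.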